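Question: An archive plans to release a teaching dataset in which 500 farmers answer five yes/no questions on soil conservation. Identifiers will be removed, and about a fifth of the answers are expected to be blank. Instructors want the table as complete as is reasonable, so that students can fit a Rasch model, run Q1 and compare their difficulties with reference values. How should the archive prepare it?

Model answer: Whatever is put in the gaps will later be tested as if it had been observed. Guessing each entry as accurately as possible is a different goal from making the entries behave like real data. The most accurate guess is the same whenever the evidence is the same, whereas real outcomes vary, and fit tests are sensitive to that difference.

Giving each farmer the likeliest answer to each skipped question would make it a fixed function of the answers given. The students' refitting would not remove that dependence. Even with wholly random blanks, Q1 would often reject a true model, and classes would learn that a sound scale was defective.

The archive should therefore preserve the uncertainty. It should first fit the observed answers by marginal maximum likelihood and estimate each farmer's level θ and each difficulty δ. For farmers with at least three answers, it should fill each blank by drawing yes with probability p = 1/(1 + exp(δ − θ)), leaving other records as observed. With random blanks, this keeps false rejection near the nominal rate. The reference difficulties should come from the original fit, with a note that students' values may differ, because even random filling can distort their spread.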